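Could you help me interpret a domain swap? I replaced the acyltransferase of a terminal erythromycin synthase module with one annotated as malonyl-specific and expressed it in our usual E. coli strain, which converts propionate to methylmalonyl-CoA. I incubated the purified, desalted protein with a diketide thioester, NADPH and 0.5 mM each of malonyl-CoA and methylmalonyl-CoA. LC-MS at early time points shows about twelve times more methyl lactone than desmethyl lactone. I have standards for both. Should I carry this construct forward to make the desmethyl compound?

A hasty report would say that the domain is misannotated, but your ratio describes the whole module, including the steps after extender loading.

You can, however, read it as selectivity. That reading fails when products are made inside propionate-fed E. coli, where methylmalonyl-CoA is abundant and malonyl-CoA is scarce. Such cultures need the malonate importer MatC, the ligase MatB and fed malonate before a domain can be judged. Your products came from purified protein given equal amounts of both extenders, so the host's supply plays no part. Proceed with the usual analysis.

1. Convert each peak area to a molar concentration with its own standard, because the lactones may ionize differently.
2. Confirm that both products accumulate linearly over the time points you use and are absent from a reaction without enzyme.
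3. Divide the desmethyl formation rate by the methyl formation rate. With equal extender concentrations, this is the module's selectivity for malonyl-CoA. If your figure survives calibration, it is about 1/12.
4. Repeat with an independent protein preparation, and run the parent module alongside it. Compare absolute rates as well as ratios to see whether the swap changed preference, reduced activity or did both.
5. Verify the construct by sequencing, and check for aggregation by size-exclusion chromatography. If you need to locate the preference, measure acyltransferase loading with each extender. Preferential malonyl loading followed by mostly methyl product would point to a later step, such as condensation.

If the calibrated ratio repeats, record that this hybrid module prefers methylmalonyl-CoA under your assay conditions. It is a poor choice for making the desmethyl compound, so I would try different junctions or another donor domain. You do not need to change the strain or its feed to make that decision.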